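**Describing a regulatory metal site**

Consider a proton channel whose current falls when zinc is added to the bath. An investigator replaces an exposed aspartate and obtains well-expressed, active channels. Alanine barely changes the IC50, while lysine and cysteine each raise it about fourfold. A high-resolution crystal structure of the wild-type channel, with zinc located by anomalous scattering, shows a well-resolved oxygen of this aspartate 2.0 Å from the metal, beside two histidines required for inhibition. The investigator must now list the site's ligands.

The aspartate belongs on the list. An unchanged alanine mutant undermines a contact that is merely predicted, and modest lysine or cysteine effects cannot save such a prediction, since they also arise away from the metal. Here, however, the contact has been observed directly at coordination distance.

Assign the ligand from the structure, and add that its side chain is not required for inhibition. Some sites keep working after losing one ligand. Results vary among laboratories, so check that tolerance by titration under the conditions of interest.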